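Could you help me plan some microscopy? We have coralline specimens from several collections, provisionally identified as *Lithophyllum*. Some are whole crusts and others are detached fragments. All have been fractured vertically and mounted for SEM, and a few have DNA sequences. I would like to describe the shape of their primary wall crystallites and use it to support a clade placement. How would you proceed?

Build your sessions around locating hypothallus, which displays the plates most clearly. The abundant perithallus invites a false "granular" score because its crystallites are often irregular.

1. Map each fracture at low power. In whole crusts, select the cells next to the substrate. Where these are absent or broken, select prostrate cells crossing a buried conceptacle roof near its pore canal.
2. Magnify the contacts between those filaments. Assess the outermost, membrane-parallel layer, leaving aside radial rods and the lumen's granular coat.
3. Seek thin, packed rhomboids of about 0.3–0.4 µm. Judge their faces, as their edges look rodlike.
4. Require agreement among several cells, note the tissue, and keep comparisons within it.
5. Without hypothallus, examine epithallial and meristem side walls, treating irregular grains alone as undetermined.

Rhomboids accompanied by radial secondary rods point towards Lithophylloideae, but do not resolve species, and hypothallial rhomboids may occur in other clades. This approach rests on few observations and has had mixed success elsewhere, so begin by comparing tissues in your sequenced specimens.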